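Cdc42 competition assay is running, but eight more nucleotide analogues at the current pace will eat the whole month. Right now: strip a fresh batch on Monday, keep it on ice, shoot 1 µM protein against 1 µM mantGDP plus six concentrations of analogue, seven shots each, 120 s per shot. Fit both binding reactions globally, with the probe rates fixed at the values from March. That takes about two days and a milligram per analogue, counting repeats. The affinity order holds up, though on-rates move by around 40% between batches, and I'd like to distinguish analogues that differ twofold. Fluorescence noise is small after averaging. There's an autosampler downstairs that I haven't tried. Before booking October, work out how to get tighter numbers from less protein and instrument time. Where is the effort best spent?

Spend the effort on measuring each analogue relative to mantGDP on the same day, with nucleotide in excess. At 1 µM against 1 µM, the fit depends heavily on active protein concentration, which falls as stripped Cdc42 sits on ice. Fixing the March rates pushes that error, plus any temperature or stock drift, into the analogue's on-rate.

Strip one batch, snap-freeze single-use aliquots and check that one survives thawing. Try 0.1 µM protein against 1 µM mantGDP, trading spare signal for tenfold less protein. Run probe alone and four analogue concentrations bracketing half-maximal competition, with four shots each. Check stocks by absorbance, repeat probe alone at the end, and report the ratio of analogue to probe on-rates.

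Shorten shots to about ten half-lives of the binding phase. Keep one long trace per concentration wherever slow displacement appears, since that carries the off-rate you need for affinity. Analogues that leave too slowly need a separate chase, which can run in a plate reader.

Record one equally long probe-only trace too. Some stripped KRas appears to convert slowly from a non-binding state, and Cdc42 might do likewise. Your fit would read that as displacement, inflating analogue on-rates by an amount that could vary between batches. If this trace rises beyond a one-step binding fit, include it in the global fit and add a slowly exchanging non-binding state.

Before booking, run one known analogue this way on three days, including a second batch. Ratios agreeing within 15% will comfortably resolve twofold differences, and two analogues a day should be realistic. If freezing fails, strip fresh and bracket each series with probe controls.

Skip the autosampler for now, since acquisition takes only 84 minutes per series.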